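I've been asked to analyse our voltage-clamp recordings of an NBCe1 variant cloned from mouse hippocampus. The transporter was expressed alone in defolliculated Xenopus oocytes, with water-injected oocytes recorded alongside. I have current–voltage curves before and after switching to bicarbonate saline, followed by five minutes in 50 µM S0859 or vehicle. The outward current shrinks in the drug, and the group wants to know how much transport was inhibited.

I would worry about S0859 blocking GABA-A responses if this current depended on those receptors, as many signals in hippocampal tissue do. Only the clone came from hippocampus, though. These oocytes were given no receptor subunits, so the ordinary analysis applies. I'll subtract the bicarbonate-free current at a fixed voltage, correct for the response of water-injected cells, and calculate the fraction remaining after treatment in each oocyte. Inhibition is then 1 − (fraction remaining in drug/fraction remaining in vehicle), which I'll report as block of the transporter current.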